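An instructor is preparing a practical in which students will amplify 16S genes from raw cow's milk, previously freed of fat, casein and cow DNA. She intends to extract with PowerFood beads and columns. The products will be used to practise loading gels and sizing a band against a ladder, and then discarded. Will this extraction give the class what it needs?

First identify what will be read from the product, which here is just the position of a visible band. The choice of extraction follows from how that band forms.

Each kind of bacterium contributes template according to its cell number, its 16S copies per cell and the fraction of its DNA recovered. A band requires the sum of those contributions to be large enough. A community profile depends on each contribution divided by that sum. Two extractions can therefore give matching bands and different profiles.

That matters when such milk is sequenced. Beating alone then returns smaller Staphylococcus and Streptococcus fractions and lower Shannon diversity than enzymes combined with heat and shorter beating. Anyone measuring those would start with the combined protocol and, as outcomes vary by laboratory, check it on their milk and a whole-cell mock.

These products, however, go from gel to bin. Only the sum counts, and PowerFood gives similar amounts of amplicon either way. The instructor should use the beads and columns as planned, with the usual PCR controls and no added enzymes.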